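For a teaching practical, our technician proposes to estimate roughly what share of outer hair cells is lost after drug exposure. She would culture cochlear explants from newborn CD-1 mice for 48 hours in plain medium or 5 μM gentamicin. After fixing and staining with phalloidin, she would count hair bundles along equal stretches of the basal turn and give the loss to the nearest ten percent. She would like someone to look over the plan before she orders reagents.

A hasty bundle count can mistake remnants for intact cells, and after cisplatin that can spoil a close comparison. In newborn CD-1 explants, 5 μM cisplatin for 48 hours leaves somewhat under one outer hair cell in ten with a bundle but no detectable body. A small protective effect in that setting needs a body stain and a count of cells with both parts.

Her drug, however, is gentamicin. In the same explants, at exactly her dose and duration, it kills many cells but leaves only a couple per hundred in that state. An error so small is well below the precision she needs for an answer given to the nearest ten percent.

Her plan is sound. She should fix and permeabilize the tissue, stain with 1:200 Texas red X phalloidin, and count at matched positions using one rule for both groups. The approximate percentage lost is 100 × (1 − mean treated count ÷ mean untreated count). She can order the phalloidin and run the practical as proposed.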